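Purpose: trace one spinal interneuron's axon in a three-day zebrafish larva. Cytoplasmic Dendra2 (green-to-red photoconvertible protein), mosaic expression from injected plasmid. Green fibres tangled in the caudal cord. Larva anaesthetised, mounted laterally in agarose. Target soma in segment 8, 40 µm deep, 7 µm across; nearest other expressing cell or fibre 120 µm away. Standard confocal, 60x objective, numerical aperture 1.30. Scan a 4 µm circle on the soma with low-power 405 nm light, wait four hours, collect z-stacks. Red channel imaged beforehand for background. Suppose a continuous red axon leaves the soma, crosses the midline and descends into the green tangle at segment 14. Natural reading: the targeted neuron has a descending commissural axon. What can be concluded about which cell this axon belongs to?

Red fluorescence marks converted Dendra2, wherever that protein has since travelled. Assigning the axon therefore depends on where conversion occurred and whether the protein could have entered another cell.

A confocal pinhole restricts detection, not illumination, so 405 nm light can convert protein above and below the focus. However, the nearest other expressing structure is 120 µm away. At a numerical aperture of 1.30, the beam spreads over that distance to a width of hundreds of micrometres, making the dose thousands of times lower than in the 4 µm circle. Scattering through 40 µm of larval tissue may blur the spot, but cannot plausibly deliver a comparable dose so far away. Non-expressing neighbours have nothing to convert.

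Transfer between cells is the next possibility. Dendra2 is about 26 kDa, far above the roughly 1 kDa limit of gap junctions, and does not ordinarily cross synapses.

Red signal might also arise without targeted conversion. The earlier image accounts for existing background. Intense blue imaging light can convert Dendra2, but would redden fibres across the imaged field, rather than single out one continuous with the target soma. The same applies to green bleed-through.

The distance must also be feasible. Six segments span roughly 500 µm, and a diffusion coefficient of 10–30 µm²/s gives a characteristic time of about one to four hours. Label can therefore reach segment 14, although distal or fine branches may remain too dim to see. The end of the red signal need not be the axon's end.

Finally, the tangle could cause a tracing error in green, but its other fibres are unconverted, and the red process is continuous from the soma through the midline crossing.

The axon can thus be assigned to the targeted segment 8 neuron, which has a descending commissural projection reaching at least segment 14.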